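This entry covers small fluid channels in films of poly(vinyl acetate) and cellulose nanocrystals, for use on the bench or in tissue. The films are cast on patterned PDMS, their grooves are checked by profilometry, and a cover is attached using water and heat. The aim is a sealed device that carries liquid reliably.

1. Before demolding, press the dried film and mold between PTFE sheets at 90 °C for one hour. Unpressed grooves look excellent but lose half or more of their depth during soaking and bonding.
2. Use the lowest pressure that lets test pieces survive bonding, because pressing makes grooves somewhat shallower.
3. Make implanted channels about 50 µm wide, because 100 µm channels can collapse even when pressed. Evidence for this width is limited, so check your design.
4. Judge depth from sections cut after bonding, since that is the space the fluid gets.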